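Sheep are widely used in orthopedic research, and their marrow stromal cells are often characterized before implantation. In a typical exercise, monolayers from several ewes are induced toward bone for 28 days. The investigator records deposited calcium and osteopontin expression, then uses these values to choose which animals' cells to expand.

Convention calls for 10 mM β-glycerophosphate, but this exposes each animal's cells to an unknown amount of free phosphate. Release follows alkaline phosphatase activity, accelerates with differentiation and restarts after feeding. Because osteopontin responds to phosphate, the ranking may partly reflect unequal exposure.

Replace the precursor with sodium phosphate. Combine 0.3 M dibasic and monobasic solutions, roughly four parts to one, to reach pH 7.4. Filter-sterilize and add one volume per hundred of medium, giving a 3 mM supplement. That dose comes from limited work on human cells, and laboratories disagree, so titrate around it for sheep and measure phosphate in spent medium. Keep induced wells without added phosphate as RNA controls.

Judge each dose by composition as well as yield. Wash and fix layers in Tris-buffered saline, extract in 1 M hydrochloric acid for 48 hours at 37 °C, and centrifuge. Determine calcium with o-cresolphthalein complexone and phosphate with malachite green. A molar calcium-to-phosphate ratio far below 1.63 indicates probable precipitation, even when the deposit is abundant.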